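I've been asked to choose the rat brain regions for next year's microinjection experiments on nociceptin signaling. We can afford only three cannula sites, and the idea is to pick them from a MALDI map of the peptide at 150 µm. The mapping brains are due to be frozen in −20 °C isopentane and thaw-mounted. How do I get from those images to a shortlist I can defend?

The natural first move would be to rank regions by intensity and cross off the dark ones. With this preparation I could end up crossing off everything. Nociceptin goes undetected in rat brain handled this way, even when freezing starts a minute after decapitation, yet it is detectable when the fresh brain is heated first. Many other intact neuropeptides show just a half to a sixth of their heated signal. Darkness would tell me nothing about where to put a cannula.

So the shortlist depends on changing the collection. I'll arrange access to a conductive stabilizer and treat each whole brain at 95 °C, starting one minute after decapitation with an evacuated holder and minimal compression. Storage at −80 °C and sectioning come afterward.

I'll check the sections for the small voids heating can leave, exclude those pixels and rank regions by their nociceptin signal across animals. No site gets rejected on the evidence of an unheated brain. I'll pick the three from heat-stabilized maps.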